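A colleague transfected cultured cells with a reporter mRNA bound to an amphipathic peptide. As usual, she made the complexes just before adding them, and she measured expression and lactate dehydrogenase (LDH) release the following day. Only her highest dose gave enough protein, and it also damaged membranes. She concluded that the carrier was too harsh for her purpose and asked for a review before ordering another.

LDH release can depend on how long peptide and mRNA have been stored together, even when their amounts are unchanged. Her conclusion therefore covers only fresh complexes. With WRAP5, one to three months of refrigeration can turn a damaging dose into a mild one that still expresses well. A decline in free peptide is a plausible but untested cause.

Since a smaller dose will not serve, she should assemble a batch now and leave it at 4 °C for about a month, saving unmixed peptide and frozen mRNA. After checking particle size by light scattering, she should test it beside a newly mixed batch at the same dose, on one plate and one blot. For each, percent toxicity at 24 hours is 100 × (treated − untreated) ÷ (fully lysed − untreated).

Lower toxicity with adequate expression would justify keeping the carrier, whereas losing both signals would suggest lost material. The effect rests on limited work with one peptide and one cell line, so she needs this check before relying on it.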